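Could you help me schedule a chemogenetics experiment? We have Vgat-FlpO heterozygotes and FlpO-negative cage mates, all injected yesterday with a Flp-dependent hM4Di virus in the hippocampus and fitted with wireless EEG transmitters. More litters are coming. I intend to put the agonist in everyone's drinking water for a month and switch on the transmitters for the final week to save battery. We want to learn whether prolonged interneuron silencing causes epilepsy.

Vgat-FlpO heterozygotes can seize after virus injection and implantation even when no interneurons have been killed or silenced. That background can rival the rates seen weeks after outright ablation, so a late comparison with negative cage mates cannot isolate silencing. The evidence is narrow, and this plan will check it in your colony.

1. Randomize hM4Di carriers to agonist or vehicle, and add identically operated reporter-only carriers on agonist. These are your essential comparisons. Report negatives separately.
2. After two weeks of recovery, record at least one week of continuous EEG with video before dosing, and more if seizures are rare.
3. Budget enough battery to record from the first dose through at least four weeks, since the largest effect may come early.
4. For each week, calculate the silenced carriers' mean change from baseline in seizures per day, minus the control carriers' mean change.
5. Check that controls remain steady and whether baseline predicts response.

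If carriers seize before dosing, conclude at most that silencing aggravated epilepsy. If well-monitored control carriers never seize, the worry recedes.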